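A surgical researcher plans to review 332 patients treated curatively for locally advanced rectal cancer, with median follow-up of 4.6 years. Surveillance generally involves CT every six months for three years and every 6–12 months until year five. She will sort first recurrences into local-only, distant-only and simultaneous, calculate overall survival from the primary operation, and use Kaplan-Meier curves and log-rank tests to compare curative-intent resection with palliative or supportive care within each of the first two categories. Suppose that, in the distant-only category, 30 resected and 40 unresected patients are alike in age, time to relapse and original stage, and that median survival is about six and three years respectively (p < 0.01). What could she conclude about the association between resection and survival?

She could conclude that, among patients with distant-only recurrence, curative-intent resection is associated with substantially longer overall survival, with a median of about six years against three from the primary operation.

Starting the clock at that operation includes the time before recurrence, so a group that relapsed later would appear to live longer even if treatment did nothing. Here, however, the groups are alike in time to relapse, so that interval contributes about equally to both and the gap must arise mainly afterwards. Resected patients also had to survive from recurrence to surgery, but a wait of weeks to a few months is far too short to explain three years. Age and original stage are similar too, and the log-rank result makes chance an unlikely explanation.

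She should report the medians with confidence intervals and describe the finding as an association. Patients are selected for resection because they are fit and have limited metastatic disease, so this comparison does not measure how much of the difference the surgery itself produces.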